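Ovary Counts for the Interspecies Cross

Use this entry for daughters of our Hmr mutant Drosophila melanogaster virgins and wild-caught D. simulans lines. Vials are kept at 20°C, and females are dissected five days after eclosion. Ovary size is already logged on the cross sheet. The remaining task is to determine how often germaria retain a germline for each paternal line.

Our usual DSHB rat anti-Vasa stain can make nearly every populated germarium in these flies look empty. It detects only the melanogaster protein, whereas hybrid germ cells may display just simulans Vasa up to and including stage 3.

1. Switch to a cross-reactive anti-Vasa and prove that it labels germaria from both parents. This matters most, and polyclonals vary. Try 1:500 following a 30-minute fixation in 3.7% formaldehyde.
2. Choose imaging settings on hybrid germaria, because settings suited to bright controls can hide weak signal.
3. Include the monoclonal in a second channel for each new line, since evidence for the delay is narrow. Its miss rate is the share of cross-reactive positives that it fails to label. Stained older chambers offer no assurance, as melanogaster Vasa appears later.
4. Check negatives using Traffic jam to identify somatic cells and alpha-spectrin to find spectrosomes or fusomes. Real depletion is common, and these markers establish it independently.
5. Log occupied germaria over the total scored, together with the antibody and how you picked ovaries, because both choices affect the fraction.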